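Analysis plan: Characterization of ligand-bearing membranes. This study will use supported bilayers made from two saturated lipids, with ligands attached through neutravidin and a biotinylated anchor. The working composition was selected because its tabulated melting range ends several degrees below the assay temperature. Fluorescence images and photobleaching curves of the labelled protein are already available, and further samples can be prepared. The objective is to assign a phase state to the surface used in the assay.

A quick verdict of "single fluid phase" could overlook gel nanodomains apparently induced by neutravidin binding itself. Tabulated transitions omit the protein, and unresolved domains surrounded by connected fluid permit both uniform brightness and complete recovery.

The primary analysis will therefore compare atomic force micrographs taken before and about one hour after protein coupling, using 3 µm fields at assay temperature and loading.

We will also bleach the working mixture, neighbouring compositions and a fully fluid reference, with support, anchor content, temperature and protein coverage matched. Mobile fraction will be R = (final − postbleach)/(prebleach − postbleach). Diffusion will be D = 0.224w²/t for a brief, uniform circular bleach of radius w and half-time t. Both will be plotted against composition.

With R near one, plateau D will count as consistent with one phase, and reproducibly lower D as suggesting obstacles. Declines in both will indicate that the fluid is disconnecting.

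Because support for the gel interpretation is limited, we will image the coated reference and test whether heating reversibly removes features. Assays requiring one phase will use a composition well inside the plateau.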